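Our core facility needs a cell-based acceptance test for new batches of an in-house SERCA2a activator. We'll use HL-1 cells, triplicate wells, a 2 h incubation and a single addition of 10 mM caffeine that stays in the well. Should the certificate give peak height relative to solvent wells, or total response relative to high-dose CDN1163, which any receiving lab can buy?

Best answer: The second option certifies one substance against a different one, using a number that several processes contribute to. Equal totals then needn't mean equal activity. A benchmark can earn much of its total through a side action, and a sample can approach it for the wrong reason.

Total fluorescence depends on duration as well as height, and CDN1163 increases both. As its dose goes up, expect the time to half-decay to move from near 3 s towards 50 s, though the exact size may depend on your setup. Reduced Na⁺/Ca²⁺ exchange is the suggested cause. Other SERCA activators give higher peaks that halve in 3–5 s. If yours is one of those, a perfect batch would look feeble, while one with an impurity that delayed clearance would look improved.

Go with the first option. Subtract a 10 s baseline from each peak, and quote the result as a percentage of the mean solvent response on that plate. Add a line to the certificate for off-target activity, based on every well's time from peak to half-height, sampled at least every 2 s. Twice the solvent value is a sensible point at which to hold a batch, until your own replicates give you a validated limit. You can run a CDN1163 series to show that the cells respond, but don't list it as a 100% standard.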